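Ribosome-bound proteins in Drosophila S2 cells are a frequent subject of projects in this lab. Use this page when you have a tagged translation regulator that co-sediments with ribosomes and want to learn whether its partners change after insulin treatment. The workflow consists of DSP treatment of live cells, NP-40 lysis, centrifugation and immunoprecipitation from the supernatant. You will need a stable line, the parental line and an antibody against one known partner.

1. Set up equal cell suspensions in PBS with 0, 0.5, 1, 5, 10, 25, 50 and 100 µM fresh DSP, treating 10 µM as the first guess. The familiar 1 mM may bind ribosome-associated baits into networks that centrifugation removes. It can be a hundredfold excess, which a few twofold dilutions will not correct.
2. Incubate for 30 minutes at room temperature, then for 15 minutes with 20 mM Tris, pH 7.5, to consume leftover reagent.
3. Lyse, spin and keep the pellet, because the supernatant alone cannot show where missing bait went.
4. Blot equal cell equivalents of each fraction for bait and partner, reducing the samples to undo the links.
5. Calculate pellet signal over soluble signal. Use the highest dose before either protein clearly exceeds its untreated ratio, since this allows the most crosslinking without loss.
6. Verify the choice with a non-reducing gel and a comparison against an uncrosslinked pulldown. Solubility does not demonstrate crosslinking, and this range is borrowed from an FMRP fragment in human cells, so it needs checking in fly cells.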